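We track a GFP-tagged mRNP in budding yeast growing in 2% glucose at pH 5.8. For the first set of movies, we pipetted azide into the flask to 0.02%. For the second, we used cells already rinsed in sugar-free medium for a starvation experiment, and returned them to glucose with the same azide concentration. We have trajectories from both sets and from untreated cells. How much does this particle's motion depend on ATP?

Start from what produces a trajectory. For diffusion in a plane, MSD = 4Dt, so the slope K reflects everything that pushes or hinders the particle. Azide lowers ATP, but it also acidifies the cytosol, and strong acidification can shrink cells and slow particles with little ATP loss. Hence K depends on ATP, pH and volume together.

Those quantities depend on delivery. Expect direct addition to slow an mRNP about twice as much as the same dose after washing, possibly because it acidifies more, although that link is only correlative. Pooling your sets would therefore average two different treatments.

Run both protocols side by side, with untreated, starved and washed-then-refed controls at the same medium pH. After 30 minutes, image every 0.5 seconds for a minute. Fit the first ten lags of the ensemble MSD and calculate 1 − K(treated)/K(untreated) separately for each protocol.

Measure ATP by luciferase, pH by calibrated pHluorin, and cell volume. Finally, titrate potassium sorbate to each measured cytosolic pH. If that reproduces the slowing, you do not need ATP loss to explain it.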